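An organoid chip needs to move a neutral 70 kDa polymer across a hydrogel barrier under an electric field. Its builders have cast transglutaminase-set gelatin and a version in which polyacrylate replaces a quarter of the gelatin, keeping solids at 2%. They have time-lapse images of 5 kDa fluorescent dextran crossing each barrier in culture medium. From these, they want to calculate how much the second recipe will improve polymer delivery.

Begin with what the camera records, which is tracer motion. Write its mobility as μ = f × h, where f is the fluid's mobility and h describes how that tracer samples that gel's pores. Sieving could lower h, while exclusion from slow, narrow pores could raise it. Equal solids do not ensure equal h.

Within one gel, define S = μ_large/μ_small, so that f cancels. Comparing the gels then gives:

ratio_large = ratio_small × S_blend/S_gelatin.

Reusing the small-tracer ratio silently assumes equal S values. Yet S can be around 0.5 in crosslinked gelatin and around 1.5 with polyacrylate, which would triple the advantage.

To obtain S, run 5, 20 and 70 kDa neutral dextrans in culture medium, with at least three channels per gel. Measure resistance R and calculate E = IR/L from current and length. Follow each front for equal times with and without the field, then use μ = (v_on − v_off)/E. Plot mobility against size and design around the 70 kDa ratio.

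The mechanisms are unconfirmed and results differ between groups, so verify both slopes yourself. If larger dextran runs faster, check its charge without presuming an artifact.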